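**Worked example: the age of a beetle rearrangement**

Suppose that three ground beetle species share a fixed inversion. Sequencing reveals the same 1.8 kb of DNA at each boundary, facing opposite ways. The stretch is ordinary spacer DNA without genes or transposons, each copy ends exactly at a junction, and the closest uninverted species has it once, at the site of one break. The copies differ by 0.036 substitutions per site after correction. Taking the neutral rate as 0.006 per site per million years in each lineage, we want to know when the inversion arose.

Divergence between boundary copies overstates an inversion's age when the break has separated older tandem duplicates, a history usually signaled by a complete gene at each end. Here the copies are an arbitrary stretch of spacer bounded by the junctions, as expected when repair of staggered breaks duplicates and inverts DNA in one event. The standard clock therefore dates the inversion itself. Dividing divergence by twice the rate gives T = 0.036/(2 × 0.006), or about 3 million years. Quote this age with the uncertainty in both inputs.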